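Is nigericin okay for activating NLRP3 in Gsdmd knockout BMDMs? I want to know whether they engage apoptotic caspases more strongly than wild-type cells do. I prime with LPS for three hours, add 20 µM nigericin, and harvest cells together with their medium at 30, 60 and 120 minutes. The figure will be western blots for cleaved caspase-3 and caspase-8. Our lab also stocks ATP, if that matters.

Yes, keep nigericin. It causes trouble when death is classified by appearance, since these knockouts can look necrotic despite active apoptotic caspases, probably from osmotic swelling. Imaging therefore calls for 5 mM ATP and for timing caspase-3/7 reporter onset against membrane leakage, as pyroptotic cells also turn positive. Findings on that swelling are mixed, so check it if you ever score shapes.

You are measuring cleavage on blots, where shape never enters the answer. Run your time course with LPS-only and loading controls, and compare both genotypes on the same membrane.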